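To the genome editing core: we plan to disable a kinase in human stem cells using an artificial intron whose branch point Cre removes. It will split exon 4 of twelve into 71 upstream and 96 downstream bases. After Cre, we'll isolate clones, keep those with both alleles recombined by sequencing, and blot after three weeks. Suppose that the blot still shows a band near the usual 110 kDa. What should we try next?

Most people would blame incomplete recombination, but your sequencing will have excluded that.

Consider instead that the switch depends on an intron being retained while its donor remains intact. A donor deprived of its usual partner may use the next one available, and everything between them then leaves the message, including any stop codons placed there.

In your design, joining the cassette's donor to exon 5 would remove the stops along with 96 coding bases. That is exactly 32 codons, so the frame would survive. The kinase would be only about 3.5 kDa lighter, hard to distinguish on your blot, and might still work. You could end up discarding a good antibody or calling the gene dispensable.

Artificial introns can drop the downstream piece of their host exon in this way, from some transcripts before Cre and essentially all afterwards. Results in human cells are mixed, so this remains a suspicion until you examine the RNA. Send us parental, unrecombined and recombined cells. We'll amplify cDNA from exon 3 to exons 5, 6 and 7 and sequence every band, looking for one 96 bases short. We'll also quantify the junction between that piece and exon 5, since a distant assay could look normal. If skipping is confirmed, move the insertion so that the downstream length isn't divisible by three and joining the upstream piece to exon 5 creates an early stop.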